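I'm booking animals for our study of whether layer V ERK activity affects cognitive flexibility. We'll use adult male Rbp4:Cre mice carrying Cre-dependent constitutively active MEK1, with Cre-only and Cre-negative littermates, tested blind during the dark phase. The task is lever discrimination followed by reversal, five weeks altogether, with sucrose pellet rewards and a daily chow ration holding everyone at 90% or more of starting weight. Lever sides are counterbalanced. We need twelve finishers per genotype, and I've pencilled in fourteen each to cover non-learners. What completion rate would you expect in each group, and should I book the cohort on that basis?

Twelve finishers from fourteen requires 86% completion. For healthy mice learning a lever discrimination and reversal, I would guess 85 to 90%, so the allowance is plausible but thin. Whether it applies to the mutants depends on what else the manipulation does.

Rbp4:Cre is there to reach layer V, but it will activate MEK1 permanently wherever it has been expressed. That includes some cells outside the intended cortical population, and Rbp4 itself is a liver and adipose gene, although a transgenic driver need not reproduce that pattern. Sustained ERK signalling can alter growth, metabolism and excitability. I therefore cannot assume that these adults have normal weight trajectories or stay healthy for five weeks.

The ration is there to motivate pressing, but it also makes weight a condition of staying in the study. A floor of 90% of starting weight assumes that free-feeding weight would be stable and that extra chow can reverse a loss. If mutants are gaining abnormally or declining, the same rule imposes different hunger or forces their removal. Sucrose adds calories as well as reinforcement, so altered appetite could also look like poor learning. Blinding and counterbalancing deal with observer and side bias, and Cre-only littermates cover the driver itself, but none prevents losses specific to active MEK1.

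These are risks, and the facts given don't support a numerical completion rate for the mutants. Simply adding animals could leave me comparing the healthiest mutants with ordinary controls.

I would hold the full booking and first put about six mutants and six littermates, at the intended age, through five weeks of the ration and task, recording weight, intake and reasons for dropout. If they hold weight and work comparably, book sixteen per genotype, since fourteen leaves an appreciable chance of falling short even with ordinary attrition. If mutants cannot hold weight or will not work for pellets, switch to adult, cortex-restricted delivery of Cre-dependent MEK1 before committing the cohort.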